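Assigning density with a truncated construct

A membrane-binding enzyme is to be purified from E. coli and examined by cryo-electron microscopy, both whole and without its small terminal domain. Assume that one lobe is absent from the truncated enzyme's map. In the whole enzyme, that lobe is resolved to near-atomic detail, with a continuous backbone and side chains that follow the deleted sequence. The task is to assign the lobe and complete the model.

A hasty report would cite the lobe's disappearance as the proof of its identity, and so give the wrong reason for a correct answer. Disappearance shows only that a feature depends on the deleted region, because material bound to that region is lost as well. The distinction matters when a feature is known by its outline alone. Dots on some yeast septin filaments, imaged on mica in high salt, vanish after certain deletions and yet are most likely lipid from the expression host. Features of that kind warrant testing both constructs for lipid and detergent before a domain is named.

The lobe in this example carries its own identification. Its backbone can be traced, and its large and small side chains occur in the order that the sequence dictates. Neither lipid nor detergent would reproduce that pattern. The assignment would stand even without the truncated construct, which simply corroborates it, and no extraction is needed.

Build the terminal domain into the lobe, refine it as usual, and cite the side-chain fit as the evidence.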